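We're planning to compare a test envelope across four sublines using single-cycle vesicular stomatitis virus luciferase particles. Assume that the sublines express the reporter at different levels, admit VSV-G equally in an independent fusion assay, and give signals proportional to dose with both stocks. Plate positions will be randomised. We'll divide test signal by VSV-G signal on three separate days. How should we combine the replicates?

Edge effects are the usual worry, but randomising positions keeps them from systematically favouring a subline. The larger question with any ratio is whether the denominator measures only what you want removed, since any extra variation reappears, inverted, in the answer. Across unfamiliar lines, VSV-G can fail that requirement. Some resist it, probably at entry, while accepting other envelopes, so division overstates their susceptibility.

That requires VSV-G entry to differ, and your independent assay says it doesn't. With proportional responses, its remaining variation reflects support for the shared core and reporter, exactly what you want to cancel. Go ahead. Subtract background, average technical wells, and calculate one ratio per subline per day. Compare the log ratios with day as a blocking factor, counting three independent replicates, and report geometric means with confidence intervals.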